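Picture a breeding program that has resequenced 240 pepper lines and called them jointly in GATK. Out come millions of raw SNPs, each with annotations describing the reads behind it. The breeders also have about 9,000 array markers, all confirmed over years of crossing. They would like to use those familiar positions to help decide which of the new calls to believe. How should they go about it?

First, find those markers in your raw calls and discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3. Then run variant quality score recalibration on the whole raw callset, using the survivors as both training and truth. Why discard confirmed markers? Because your reads can measure a real polymorphism badly. Leave such sites in, and the model learns that artifacts look acceptable. Worse, a 99.9% tranche must lower its cutoff to keep nearly all of them, and many likely false SNPs come through alongside.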